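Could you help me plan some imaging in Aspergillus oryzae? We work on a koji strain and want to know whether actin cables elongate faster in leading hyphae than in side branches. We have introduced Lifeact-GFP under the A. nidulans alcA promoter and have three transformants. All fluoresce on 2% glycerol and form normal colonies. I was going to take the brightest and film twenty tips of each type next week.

Cable speeds measured with Lifeact depend on how much Lifeact the cell contains, because the probe stabilizes the filaments it labels. In A. nidulans, even derepressed alcA on glycerol supplies enough to cut elongation to about a sixth, without reducing colony size. Your brightest transformant could therefore hide the difference you are looking for.

1. **Lower expression first.** Start from minimal medium containing **2% threonine plus 0.01% glucose**. In A. nidulans, this combination of inducer and a little repressor gives less Lifeact than glycerol and brings visible cables close to normal behavior. The evidence is slim even there, and your species may regulate alcA differently, so it needs its own calibration.
2. Grow all three transformants in your imaging chambers with, say, 0.005%, 0.01% and 0.02% glucose. Include glycerol wells to confirm that the mixture really is dimmer. Pipette accurately, since in A. nidulans pure threonine distorts tips and 0.1% glucose leaves barely any fluorescence.
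3. Begin with overnight growth at 28°C and image in the same medium. Standardize spore input, well volume and culture age, because glucose depletion may alter expression.
4. Select the least fluorescent combination of transformant and medium that still lets you trace cables.
5. Acquire 30–60 s movies at intervals of 100–200 ms. For each cable that stays sharp, divide length change by duration, scoring extension and shortening separately. Log its length immediately before disassembly.
6. Raise glucose a little if cables are long, meshed or creeping at about 0.1 µm/s. Tips should look normal. The A. nidulans ranges of 2–5 µm and 0.4–0.6 µm/s are only a rough guide for koji.
7. If possible, check for remaining perturbation with GFP-tropomyosin in a strain lacking Lifeact, since a double label would show the same stabilized cables twice. Under alcA, start that reference on 2% glycerol, which suits it in A. nidulans, and calibrate it too.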